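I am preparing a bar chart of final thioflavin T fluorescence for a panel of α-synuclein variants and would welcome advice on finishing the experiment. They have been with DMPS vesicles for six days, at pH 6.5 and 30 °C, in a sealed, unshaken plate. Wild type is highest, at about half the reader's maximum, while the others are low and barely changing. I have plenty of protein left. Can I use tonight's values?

Tonight's chart could put the eventual brightest variants at the bottom. Slow ones can idle for 200–300 h and then exceed wild type 50-fold or more, which would also saturate your detector. Start a fresh plate with the gain fixed so that wild type levels off below 1% of the maximum. Schedule 600 h and collect no fewer than 400 h. Take an initial circular dichroism spectrum, then use extra wells for spectra and electron microscopy every 200 h, since fibrils can change without brightening. Chart several common time points, and mark any variant that is still rising.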